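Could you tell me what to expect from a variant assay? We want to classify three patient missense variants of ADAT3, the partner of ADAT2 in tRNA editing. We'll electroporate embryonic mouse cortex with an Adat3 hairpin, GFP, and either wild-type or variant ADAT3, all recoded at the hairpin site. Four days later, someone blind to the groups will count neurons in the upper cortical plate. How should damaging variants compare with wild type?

Scoring bias is the usual concern with modest shifts in position, but your blinded counting takes care of it.

I'm more interested in the fact that each construct supplies just one piece of a two-piece enzyme. When a protein relies on a companion to stay soluble, making more of it need not yield more working complex, probably because the resident companion can't accommodate it all. Even a flawless copy can then look dead.

Here the flawless copy is your wild-type reference. Expect knockdown to cut the share of neurons reaching the upper plate by about a fifth, and expect wild-type ADAT3 to leave that uncorrected. Harmless and damaging variants would then look alike. You could end up calling all three damaging, or blaming the defect on another gene.

Neither would follow. ADAT3 rescue needs co-expressed ADAT2, although the hairpin is directed only at Adat3, and failure without it doesn't establish an off-target effect. First get wild-type rescue working, comparing the pair with each subunit alone, with empty vector and with a non-targeting control. Use promoters active in the same neurons at the same stage, and find the lowest ADAT3 dose that gives full recovery. Then substitute the variants, keeping ADAT2 in every mix and protein levels comparable. Forced co-expression can conceal poor stability, so measure solubility and enzyme activity separately before calling any rescuing variant benign.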